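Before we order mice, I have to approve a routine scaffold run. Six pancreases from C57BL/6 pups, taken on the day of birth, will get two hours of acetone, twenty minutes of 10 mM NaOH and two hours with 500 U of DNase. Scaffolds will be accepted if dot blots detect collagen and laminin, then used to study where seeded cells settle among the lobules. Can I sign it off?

Residual DNA is what people usually query, but the plan already includes a proper digestion.

I'm less happy that we remove most of the bulk of a barely formed organ and then check only its ingredients. A structure can fold up when its support is withdrawn and still contain the same proteins.

Newborn pancreas does just that under these conditions, probably because the matrix is too flimsy without cells. The spaces close and the basement membranes break, yet collagen and laminin remain. Our blots would pass the batch, and we'd attribute the cells' positions to a natural architecture that was no longer there.

I'll sign once the matrix is stabilized ahead of extraction. The fresh, intact glands should be agitated in 5 mM EDC hydrochloride, newly dissolved in 0.1 M MES at pH 4.7, for 5 minutes at room temperature, and rinsed in water before acetone. This light crosslink keeps the lobules and still allows clearing and reseeding. Since the evidence for shape is qualitative, I'll also change our acceptance test to require open acini, continuous laminin and collagen IV, and no remaining nuclei or E-cadherin.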